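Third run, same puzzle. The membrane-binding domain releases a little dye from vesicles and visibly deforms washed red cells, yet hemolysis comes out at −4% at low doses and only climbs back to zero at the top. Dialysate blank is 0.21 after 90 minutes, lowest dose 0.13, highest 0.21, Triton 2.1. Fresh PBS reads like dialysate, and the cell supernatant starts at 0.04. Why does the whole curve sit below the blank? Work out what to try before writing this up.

Most likely, my blank is lysing and a little protein prevents it, probably by coating plastic and protecting membranes. The rise from 0.04 to 0.21 is about 8% lysis, so the climb at higher doses could be real lysis of about 4 to 8%, hidden by subtracting dialysate.

I'll repeat with BSA in dialysate at matched doses. If it reads below the blank, that's my zero: 100 times (sample minus BSA) divided by (Triton minus BSA), with dialysate reported separately. An inactive mutant or second inert protein will help distinguish lysis from weaker protection. I'll also run the curve with and without 0.1% BSA in every well, checking that BSA doesn't suppress vesicle leakage.

If the BSA wells stay high, I'll titrate BSA and try fresher cells, shorter incubation, polypropylene tubes and gentler mixing. A dip unique to my domain would suggest membrane stabilization, provided it doesn't remove hemoglobin from cleared lysate. Until then, I can't call it nonhemolytic.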